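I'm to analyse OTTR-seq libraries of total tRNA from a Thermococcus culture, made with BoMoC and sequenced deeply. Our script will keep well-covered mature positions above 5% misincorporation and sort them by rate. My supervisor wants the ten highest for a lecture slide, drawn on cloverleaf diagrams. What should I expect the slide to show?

One threshold applied to thousands of mostly ordinary sites makes me pause, because occasional errors can then outnumber real exceptions. Malaria geneticists overcount essential genes this way when they treat every failed disruption as meaningful. My equivalent is unmodified G and C, which often exceed 5% and can pass significance tests. A full catalogue would need cutoffs of 10% for G/C and 5% for A/U, plus adjusted p < 0.05.

But those extra entries matter only if I use the bottom of the list. Strong modifications recur across dozens of tRNAs and should easily fill ten places. Removing marginal sites wouldn't change their order. I'll run the script unchanged and expect familiar signals such as m²₂G26, m¹G37 or m¹I57.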